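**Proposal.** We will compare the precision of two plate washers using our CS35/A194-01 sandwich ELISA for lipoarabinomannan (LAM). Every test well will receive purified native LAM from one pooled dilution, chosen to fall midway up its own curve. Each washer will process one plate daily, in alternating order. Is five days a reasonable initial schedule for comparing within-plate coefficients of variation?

**Review.** Day-to-day drift is the obvious concern, but running both washers each day covers it.

I also considered that both antibodies read one kind of site, the arabinan terminus. When some sites are chemically occupied, binding understates the amount present. Esters probably do this to native LAM, which needs about 8- to 10-fold more material to saturate this sandwich than alkali-treated LAM does. That matters when you need sensitivity, or when the samples being compared differ in their esters.

Here every well draws on the same pool, already set to give a mid-range signal. Whatever fraction of termini is hidden will be identical for both washers, and cannot make either look more precise.

Go ahead with native LAM and the five-day schedule. Calculate each plate's coefficient of variation, pair the plates by day, and report the mean difference with its confidence interval.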